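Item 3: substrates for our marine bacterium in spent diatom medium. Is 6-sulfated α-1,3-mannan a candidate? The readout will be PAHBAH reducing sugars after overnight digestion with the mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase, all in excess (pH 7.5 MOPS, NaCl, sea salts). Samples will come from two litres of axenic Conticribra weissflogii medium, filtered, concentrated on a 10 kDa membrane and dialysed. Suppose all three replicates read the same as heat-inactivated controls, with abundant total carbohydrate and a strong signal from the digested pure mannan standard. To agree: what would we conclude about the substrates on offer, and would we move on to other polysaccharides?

The mannan would start as something the diatom releases into the medium. With an axenic culture, I needn't worry that contaminating bacteria ate it before harvest. Anything still attached to cells or caught in gel particles stays on the filter, but our bacterium wouldn't meet that fraction in filtered medium either. Dissolved polymer, though, could stick to the filter or the concentrator, and short chains could pass the 10 kDa membrane. Abundant total carbohydrate doesn't exclude those losses, because other polysaccharides could supply all of it.

Whatever survives dialysis then meets the enzymes. Stripping out the salts shouldn't matter, since the buffer restores them, including calcium for the GH92. The strong standard signal shows that the three enzymes work together and that PAHBAH detects their products. But that standard was digested clean, whereas our mannan would sit among the concentrated polymers from two litres of medium. Other sulfated polysaccharides could bind or inhibit the enzymes, particularly the sulfatase on which the later cleavage depends. Excess enzyme and an overnight incubation reduce that risk, though I can't tell how large the excess is relative to an unknown inhibitor.

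Once sugars are released, they have few places to go in a cell-free digest, and the heat-inactivated controls account for existing reducing ends. That leaves loss during preparation and suppression in the concentrate, either of which would repeat across all three replicates and look exactly like absence.

Before dropping the candidate, I would run one recovery test: split a batch of medium, spike one half before filtration with pure mannan at the lowest concentration that would matter for growth, and process both identically. If the spike gives roughly the expected signal and the unspiked half stays flat, I would conclude that this mannan is not an appreciable part of the dissolved material above 10 kDa and move on to other polysaccharides, leaving small fragments untested. If the spike disappears, the negative is uninformative, and mannan stays on the list while we fix the preparation.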